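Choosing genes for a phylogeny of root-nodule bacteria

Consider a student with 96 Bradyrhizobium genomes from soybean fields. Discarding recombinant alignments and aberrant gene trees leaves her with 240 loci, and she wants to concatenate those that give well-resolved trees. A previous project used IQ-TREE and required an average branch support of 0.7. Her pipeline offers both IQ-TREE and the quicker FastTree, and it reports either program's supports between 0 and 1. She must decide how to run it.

A shared scale does not make two statistics equivalent. FastTree's SH-like values average well above IQ-TREE's SH-aLRT values, so among close relatives a threshold that would reject about half the loci may reject hardly any. The student should keep IQ-TREE, using `-m MFP -fast -alrt 1000 -T 1`, and apply 0.7 to the scaled mean of all internal supports, zeros included. If FastTree is unavoidable, she can score about 50 representative loci both ways and choose the threshold that best matches IQ-TREE's decisions. That calibration is untested and needs checking on other loci.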